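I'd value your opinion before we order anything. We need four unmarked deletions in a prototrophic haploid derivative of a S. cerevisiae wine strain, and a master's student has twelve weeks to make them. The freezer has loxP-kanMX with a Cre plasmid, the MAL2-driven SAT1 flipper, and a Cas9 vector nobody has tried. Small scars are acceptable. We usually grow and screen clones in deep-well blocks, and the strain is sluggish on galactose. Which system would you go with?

I'd go with Cas9, provided the vector has a dominant marker, since your strain is prototrophic, and a guide expression site. There is no marker to excise after each deletion, and no galactose step. At about two weeks per round, four deletions fit with some slack.

- Sequence the targets in your strain first, because wine strain polymorphisms can spoil guides and homology arms.
- Order two guides per gene, plus a donor joining 50 to 60 bp from each side of the ORF.
- Transform by lithium acetate with about 500 ng of plasmid and 1 to 2 µg of donor. Recover for three to four hours in YPD, then select on 200 µg/mL G418 or 100 µg/mL nourseothricin, as appropriate.
- Include a no-donor control, which should give far fewer colonies if the guide cuts.
- Screen eight to twelve colonies with flanking and internal primers. Lose the plasmid in plain YPD, confirm drug sensitivity, and freeze each intermediate.

As the vector is untried, have the student make the first deletion with loxP-kanMX in parallel, and switch if Cas9 has given no edit by the end of week three.

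Cre is a sound fallback, as long as its plasmid carries a different dominant marker. Sluggish galactose growth matters less than you might expect, because a few hours of induction often suffices, and leaky expression alone can yield excisions. The real drawback is recombination between accumulated loxP sites, so recheck every earlier locus after each round.

The SAT1 flipper comes last. It was built for Candida, so both resistance and maltose induction would need testing in your strain, and it also leaves repeated scars. I'd use it only if neither plasmid is selectable and you can't obtain one that is. In that case, expand unflipped clones on agar with 10 or 75 µg/mL nourseothricin, at a dose that stops the parent. They can grow poorly in selective broth, possibly because leaky FLP excises the marker, so test yours before relying on blocks.

Otherwise, your deep-well blocks are fine for screening, with about 1 mL per well, a breathable seal and fast shaking. Clone all the guides at the outset, and carry two independent lineages so that a stray mutation can't pass for your phenotype.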